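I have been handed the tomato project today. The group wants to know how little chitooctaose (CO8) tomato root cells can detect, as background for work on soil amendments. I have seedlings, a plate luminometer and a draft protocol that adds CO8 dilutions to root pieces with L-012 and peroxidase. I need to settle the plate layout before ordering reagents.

Will my doses last? Medicago root chitinases can destroy half the CO8 in 10 minutes, making cells look insensitive. I cannot assume that rate for tomato, so I will follow CO8 in the bath by MALDI-TOF, with and without the inhibitor acetazolamide. Unless loss is negligible, I will pretreat with 1 mM for 30 minutes and keep that concentration alongside CO8, because secretion continues. A solvent-matched dose series goes beside it. Protection boosts Medicago's oxidative burst, but I must confirm that it preserves CO8 here.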